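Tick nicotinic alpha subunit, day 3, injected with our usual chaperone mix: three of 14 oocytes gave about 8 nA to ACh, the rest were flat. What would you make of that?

My best bet is real but very weak expression, which is common with tick alpha subunits, though 8 nA could also be an endogenous muscarinic response or a perfusion artefact.

Retest on days 5 to 7 at -80 mV with 1 mM ACh plus 0.5 µM atropine, alongside a buffer-only switch and uninjected or chaperone-only cells. A prompt, repeatable current that is absent from controls and blocked by mecamylamine would convince me.

If it is real but stays tiny, check the cRNA on a gel, double the dose and try TMX3 if your mix lacks it. The subunit may well need a partner, so add a group with a tick beta subunit. Chicken beta2 is a good fallback, although the pharmacology is then that of a hybrid. If those fail, compare your mix with RIC-3 alone and RIC-3 plus each other chaperone singly, since pooled helpers can suppress a nematode receptor's current, though that may not hold for ticks.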